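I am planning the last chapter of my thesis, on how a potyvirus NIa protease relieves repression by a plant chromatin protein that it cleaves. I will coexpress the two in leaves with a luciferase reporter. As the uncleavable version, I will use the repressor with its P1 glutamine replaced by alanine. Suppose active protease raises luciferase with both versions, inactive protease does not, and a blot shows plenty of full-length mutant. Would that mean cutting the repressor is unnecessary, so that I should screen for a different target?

That result would not yet justify a screen, because you could get it if the mutant were still being cut. This happens with Arabidopsis EML2 in Nicotiana benthamiana leaves, where the P1 alanine version yields fragments of about the normal size. Other substrates are protected by the same change, so you need to find out how yours behaves. The full-length band cannot answer that, since intact and cleaved molecules can be present together.

Here is the order I would work in.

1. Give the wild-type and mutant repressors a tag on each end. One cleavage product may scarcely accumulate, and a single tag could leave you watching the wrong one.

2. Pair each repressor with active protease and with inactive protease. Use the same leaves, expression levels and timing as in the luciferase assay.

3. Probe both tags, keep the lower part of the membrane, and confirm that wild type is well cleaved. If it is only weakly cut, improve that before trusting a clean mutant lane.

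4. Look for mutant fragments that run near the wild-type fragments and appear only with active protease. If they are there, your control has failed, and the reporter result has not shown that cleavage is dispensable.

5. In that event, first try replacing both P2 and P1 with alanine. Treat the new construct as a candidate and put it through the same blots. Once it passes, check that it still represses the reporter and repeat the luciferase experiment with it.

If the single mutant gives no fragments while wild type is cut well, keep it, as there is no need for the extra change. Start looking for another target when a repressor that has passed this cleavage test still loses its effect in the presence of active protease.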